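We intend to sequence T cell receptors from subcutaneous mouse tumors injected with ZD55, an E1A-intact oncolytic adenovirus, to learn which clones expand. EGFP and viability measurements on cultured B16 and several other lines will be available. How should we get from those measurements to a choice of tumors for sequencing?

Fluorescence requires reporter accumulation, and culture killing occurs without T cells. Neither measures immune control of a tumor.

Indeed, B16 shows essentially neither at 1,000 plaque-forming units per cell, yet makes E1A, upregulates MHC I and CD80, and responds strongly to intratumoral ZD55. Darkness therefore cannot justify exclusion.

E1A uncovers some hidden entry but is not known to forecast response. It follows that response itself should decide, a rule not yet compared with alternatives. Keep B16, pilot the other lines against vehicle in immunocompetent mice, and sequence the responsive models.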